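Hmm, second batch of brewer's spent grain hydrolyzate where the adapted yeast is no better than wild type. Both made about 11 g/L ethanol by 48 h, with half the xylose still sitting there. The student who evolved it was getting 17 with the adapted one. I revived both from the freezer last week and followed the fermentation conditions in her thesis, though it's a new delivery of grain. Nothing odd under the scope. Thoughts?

My first suspect is the new grain. An adapted strain only wins when the stress it was evolved against is limiting. This hydrolyzate may be milder, or something else, such as nutrients or pH, may be holding both strains back.

Next is the preculture. She may have used cells recently grown in hydrolyzate, and that conditioning disappears after freezing and growth on rich medium. If you pitch densely, check her seed sugar too, and if yours differs, try both strains from glucose and xylose precultures. That sugar sets whether cells arrive ready to use xylose, which may change which strain leads under acetate stress. Third, the vial could be an earlier isolate, a mixed population or mislabeled.

One experiment should separate these. Run both strains in your hydrolyzate, her old batch if any survives, and clean medium with matching sugars, with and without her reported inhibitor levels. Include the adapted strain after two passages in 25 to 50% hydrolyzate. If the advantage returns only in her batch or the inhibitor mix, it's the feedstock. If passaging restores it, build that into the seed culture. If it never appears, go back to her earliest stock and test several colonies.

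Meanwhile, compare starting sugars, acetate, furans and pH with her thesis, since less sugar could explain part of the ethanol gap. Add a flask with 5 g/L yeast extract at pH 5.5, and match her fill volume and closure, because xylose use is sensitive to aeration. Sample at 24, 48 and 72 hours, as a single endpoint can hide a rate difference.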